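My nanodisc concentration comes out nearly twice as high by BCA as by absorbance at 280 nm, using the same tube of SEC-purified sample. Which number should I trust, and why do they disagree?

I'd trust the A280, provided the spectrum is clean and you have used the right extinction coefficient. BCA is measured relative to a standard, usually BSA, that may respond differently from your protein, and phospholipids can add to the signal, especially unsaturated or oxidised ones. Scattering and most contaminants push A280 up, so they would not explain it being the lower number.

Before blaming the chemistry, check the arithmetic, because a factor of two is suspicious. Each disc has two scaffold proteins. If you divided the absorbance by the coefficient for a whole disc, but converted the BCA result using the mass of one scaffold, you are comparing discs with scaffold monomers and the measurements actually agree. For His-tagged MSP1D1, use about 21,400 M⁻¹ cm⁻¹ and 24.7 kDa per monomer, so 1 mg/mL reads about 0.87 in a 1 cm path and corresponds to roughly 20 µM discs. Use the values for your exact construct, include any embedded protein, and check that the instrument isn't applying a generic conversion.

If the gap survives in mg/mL, run your SEC buffer alone in the BCA assay. DTT, TCEP and other reducing agents give strong colour, and the cure is to desalt or use a compatible version of the assay. If the buffer is clean, test liposomes without protein at the same lipid concentration as your sample. Colour there points to the lipid, and including about 2% SDS in both samples and standards usually reduces it. Making the standard curve with purified scaffold in place of BSA removes the difference in protein response.

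For the absorbance, scan from 240 to 350 nm against the SEC buffer, aiming for a reading between 0.1 and 1 with almost nothing above 320 nm. If the figure is critical, or your protein has a cofactor that absorbs at 280 nm, compare it on a gel with known amounts of scaffold or send it for amino acid analysis. Otherwise, use the A280 and note whether you mean discs or scaffold.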